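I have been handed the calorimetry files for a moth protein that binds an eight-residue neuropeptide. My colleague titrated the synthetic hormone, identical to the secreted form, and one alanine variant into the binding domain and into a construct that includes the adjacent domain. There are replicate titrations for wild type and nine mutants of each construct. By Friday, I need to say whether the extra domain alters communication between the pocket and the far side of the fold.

These eight residues are the whole hormone, and the titrations used it without a dye. I would hesitate over a labeled snippet of a larger partner, because its distal couplings can fade when native flanks are restored, even at similar affinity. That would require a longer ligand before I credited anything to the adjacent domain. Here nothing was trimmed away, so I can compare the constructs directly.

I will take the fitted dissociation constants for wild type (Kw), protein mutant (Kp), hormone variant (Kl) and both together (Kpl), then compute RT ln[(Kp × Kl)/(Kw × Kpl)]. My legend will say that negative values mean binding suffers more than the single changes predict.

For each residue, I will subtract the lone domain's value from the two-domain value and propagate the replicate errors. Even with couplings good to 0.1 kcal/mol, I should disregard gaps below about 0.2–0.3, and these titrations may be noisier. Clear differences go into Friday's report as effects of the adjacent domain in the hormone complex.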